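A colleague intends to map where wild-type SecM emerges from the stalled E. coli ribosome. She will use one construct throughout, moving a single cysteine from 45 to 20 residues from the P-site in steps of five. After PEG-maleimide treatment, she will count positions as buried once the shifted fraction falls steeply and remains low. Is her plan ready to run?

Weak labelling can mislead when different constructs are compared, because each has its own ceiling outside the tunnel, and an extended chain's ceiling can lie below a compact chain's. Her comparisons all lie along one construct. Anything that lowers labelling throughout that construct lowers the whole profile, and cannot create a step partway along it. A steep fall that persists towards the P-site therefore indicates burial, just as she proposes. No correction between constructs is needed, and she should run the experiment as written.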